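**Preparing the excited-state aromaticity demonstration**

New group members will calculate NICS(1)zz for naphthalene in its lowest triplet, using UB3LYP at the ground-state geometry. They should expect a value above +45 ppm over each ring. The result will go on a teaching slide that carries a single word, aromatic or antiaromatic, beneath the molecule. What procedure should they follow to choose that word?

Triplet ring labels can change with the method when a ring is borderline, as anthracene's outer rings are. This exercise needs only the label for vertical triplet naphthalene, whose rings are antiaromatic with UB3LYP, UHF and full π-space CASSCF alike. UB3LYP alone is enough.

1. Keep the ground-state geometry and set the multiplicity to three, because the exercise concerns the vertical triplet.
2. Put the molecule in the xy plane and a probe 1 Å above each ring center, so that zz is the out-of-plane component.
3. Run UB3LYP with gauge-including atomic orbitals, and confirm that ⟨S²⟩ is near 2 as the usual check on the spin state.
4. Reverse the sign of each probe's zz shielding, since NICS is defined as the negative of the shielding. The two rings should match by symmetry.
5. Record the functional and basis with the value, because its magnitude varies between methods even though its sign holds.
6. With the expected large positive value in hand, write "antiaromatic" on the slide.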